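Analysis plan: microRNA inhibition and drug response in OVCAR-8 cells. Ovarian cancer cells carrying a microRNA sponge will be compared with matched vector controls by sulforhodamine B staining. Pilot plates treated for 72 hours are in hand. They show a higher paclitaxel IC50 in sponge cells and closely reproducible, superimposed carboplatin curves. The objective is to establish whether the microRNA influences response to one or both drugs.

Carboplatin will be retested at 72 and 120 hours in parallel, in at least three independent experiments with untreated wells growing throughout. We will report IC50(sponge)/IC50(vector) for each duration, with confidence intervals from per-experiment log ratios.

Early overlap can mask severalfold or greater resistance, probably because fatally damaged cells still contribute protein. Neither the pilot's precision nor its paclitaxel shift establishes that carboplatin had enough time. How commonly this happens is unknown, so we will test it directly. We will make no claim of paclitaxel specificity before the longer exposure is analyzed.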